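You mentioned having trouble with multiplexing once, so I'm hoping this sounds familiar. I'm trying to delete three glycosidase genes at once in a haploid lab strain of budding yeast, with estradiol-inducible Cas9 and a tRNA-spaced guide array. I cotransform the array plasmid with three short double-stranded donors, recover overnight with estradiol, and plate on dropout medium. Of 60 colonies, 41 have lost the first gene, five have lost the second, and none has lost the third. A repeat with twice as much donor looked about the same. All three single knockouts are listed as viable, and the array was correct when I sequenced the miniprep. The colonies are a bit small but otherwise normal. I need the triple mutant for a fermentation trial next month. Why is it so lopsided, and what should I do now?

Most likely the guides cut unequally, through weak spacers or poorer expression and processing along the array. Doubling the donor changed nothing, so its amount isn't limiting.

With your deadline, go sequentially. Check whether any of the five second-gene mutants also lacks the first, cure your best clone of its plasmid, and target what remains with single-guide plasmids, trying two new guides per gene. Allow one to two weeks per round.

First check the remaining targets, PAMs and donor arms against your strain's sequence. Include induced no-donor controls: a good guide kills most cells, while killing without donor rescue suggests a bad donor or lethal combination.

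In parallel, replace gene three with a drug marker, if the trial allows it. If that works only in wild type, cross and dissect tetrads to test the triple's viability.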